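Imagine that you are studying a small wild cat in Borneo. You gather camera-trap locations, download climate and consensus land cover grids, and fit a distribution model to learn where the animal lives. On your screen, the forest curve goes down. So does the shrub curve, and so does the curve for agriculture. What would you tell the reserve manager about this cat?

Many of you will say that it likes edges. But those grids were made by merging maps, and their numbers mix what grows there with how far the maps agree. When the maps disagree, no class scores highly. So set open water aside, take every land class, even those outside your model, and map the biggest score in each pixel. Is it lower at your detections than at background points? Do the suitable areas sit in its troughs? If so, your model may be tracking classification uncertainty, and the edge story needs independent evidence.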